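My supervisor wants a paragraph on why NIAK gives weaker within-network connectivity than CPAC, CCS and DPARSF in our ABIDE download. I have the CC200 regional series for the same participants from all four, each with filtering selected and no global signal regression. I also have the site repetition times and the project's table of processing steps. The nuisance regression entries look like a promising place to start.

That table can't tell me what actually ran. ABIDE's "filtered" NIAK series equal its unfiltered ones, whereas the other three really are band-passed. To confirm this in my copy, I'll fetch both variants, compute each participant's maximum absolute difference, and check for attenuation above 0.1 Hz using each site's repetition time.

Next I'll recompute the paired network gaps in arctanh(r) with everything unfiltered, and report the change first. Limited evidence suggests filtering accounts for a few hundredths, so a large gap should mostly survive. Nuisance regression remains an untested explanation for that remainder.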